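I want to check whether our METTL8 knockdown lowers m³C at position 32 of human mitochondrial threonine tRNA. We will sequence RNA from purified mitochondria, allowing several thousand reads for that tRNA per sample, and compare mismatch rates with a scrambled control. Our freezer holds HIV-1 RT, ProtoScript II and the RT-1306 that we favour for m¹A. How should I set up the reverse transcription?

The usual fear is that cytosolic tRNA will swamp the mitochondrial reads, but your purification and depth take care of that.

What needs thought is that you are choosing among tools whose reputations were made on other jobs. Neither carelessness on normal templates nor skill at one modification reliably predicts performance at another, so ranking by those qualities can put the right tool last. In your freezer, it would favour the two HIV enzymes, and you could give up some of the control signal against which a modest decrease must be seen.

As it happens, ProtoScript II traverses m³C and leaves abundant mismatches, despite its M-MuLV origin. It terminates less often than HIV-1 RT and miscodes a little more than either HIV enzyme. This is unexplained, and the order could differ with other sequences or optimised buffers, but it makes ProtoScript II the place to start.

Use the supplied buffer, 1 mM dNTPs and 10 mM DTT. Incubate for one hour at 42 °C, then for 16 hours at 35 °C. Control cells can show about 75–80% mutation at your site. Process the knockdown identically, and report any fall as a relative change.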